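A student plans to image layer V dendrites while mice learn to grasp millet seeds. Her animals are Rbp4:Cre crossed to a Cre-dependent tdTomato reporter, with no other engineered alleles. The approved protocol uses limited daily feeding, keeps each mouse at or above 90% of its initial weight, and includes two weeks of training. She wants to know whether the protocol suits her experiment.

**1. What would a hasty verdict on this protocol get wrong?**

It would reject daily food restriction just because the driver is Rbp4:Cre. That concern belongs to crosses in which the driver switches on a growth regulator such as constitutively active MEK1. Because Cre also acts in liver, those MEK1 mice have enlarged livers and can die under mild restriction. They should instead fast for only 2-4 hours before a 5-minute session.

**2. Which detail decides the present case?**

The only thing Cre switches on is tdTomato. Some liver cells may fluoresce, but an inert reporter does not drive their growth. There is no corresponding reason to expect liver enlargement, concealed wasting or sluggishness from systemic disease.

**3. How should she proceed?**

She should follow the approved feeding protocol, with routine daily weighing and health checks. After habituation and shaping, she can train for the planned two weeks, score successful grasps divided by attempts, and relate improvement to her dendritic images. She needs neither a liver survey nor a special fasting schedule.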